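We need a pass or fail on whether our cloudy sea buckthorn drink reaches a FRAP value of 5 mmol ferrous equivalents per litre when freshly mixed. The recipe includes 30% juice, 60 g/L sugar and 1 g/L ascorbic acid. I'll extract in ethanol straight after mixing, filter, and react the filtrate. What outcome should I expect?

**Best answer:** You're removing part of a sample and then judging the whole, which undercounts whatever sits in the removed part. Harvesting only the gel from an adrenal tumour culture similarly misses the organoids growing outside it. With this juice, filtering first can cut FRAP by up to about a third, probably because reactive compounds leave with the particles. That is why full values call for reacting first and filtering last.

To change your verdict, though, the loss would have to pull you below the limit. Your ascorbic acid is about 5.7 mmol/L, and each molecule reduces two ferric ions. That supplies roughly 11 mmol/L from a dissolved ingredient that passes through the filter.

Expect a pass even if the pulp contributes nothing. Filter and react as planned, dilute into the calibration range, and report that the drink meets the minimum.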